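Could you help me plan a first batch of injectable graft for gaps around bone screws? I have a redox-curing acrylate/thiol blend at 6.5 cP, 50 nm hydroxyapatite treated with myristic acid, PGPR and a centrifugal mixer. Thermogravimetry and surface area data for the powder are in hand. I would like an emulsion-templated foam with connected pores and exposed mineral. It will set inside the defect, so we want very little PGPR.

The most important choice is to hold the PGPR back until just before the last portion of water. Combined with the powder at the outset, it can prevent stable emulsification. Added after all the water, a small dose can leave you with a handsome emulsion that cures closed. The intermediate point is thought to let particles settle onto droplets first, while the remaining water supplies new surface for the surfactant.

Start by sieving the powder and checking its coating. Divide the fractional mass loss between 200 and 600 °C by both 228.4 g/mol and the specific surface area in m²/g, then multiply by a million. You want 17–38 µmol/m².

Next, spin initiator and 8.5 wt% powder into the monomers at 2,500 rpm for 2.5 minutes. That is the centrifugal mixer's only job, as it may fail to emulsify water into this mixture. Separately, combine PGPR at 2.5 wt% of monomer with an equal weight of thiol, counted toward your total.

Prepare enough 1% w/v calcium chloride for about 68% of the final volume, and divide it among three tubes. Add the first and shake by hand, 25 seconds at a time, until it is taken up. Repeat with the second. Now add the diluted PGPR, follow with the third tube, shake to uniformity and cure.

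Examine a broken surface by electron microscopy for openings, confirm mineral with alizarin red, and culture cells on unextracted foam. Expect modest interconnection. Fewer particles favor opening at the expense of attachment, while extra PGPR gives more open but smaller pores and slightly lower viability.

Labs have had mixed success, and cell infiltration has not been demonstrated. Verify the order with your own materials by also making equal-dose batches with PGPR added first and last.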